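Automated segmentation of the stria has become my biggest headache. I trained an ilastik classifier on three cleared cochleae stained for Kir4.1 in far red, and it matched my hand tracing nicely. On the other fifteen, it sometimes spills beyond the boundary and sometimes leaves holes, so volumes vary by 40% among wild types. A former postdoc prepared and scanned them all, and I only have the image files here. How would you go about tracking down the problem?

My best bet is that staining or acquisition varied, and three cochleae didn't cover the range. Ilastik is sensitive to intensity, so bright samples tend to spill and dim ones develop holes.

Start by opening the metadata in Fiji with Bio-Formats and listing date, voxel size, laser power, exposure and bit depth for all eighteen. Add strial and background intensity, then plot volume against each. View the best and worst at identical contrast, with masks overlaid.

If errors follow brightness, subtract background and normalise each stack. If voxel sizes differ, resample, because ilastik's features are measured in pixels. Holes that follow depth or stripes suggest poor clearing or shadowing, while bright ends with a dim middle suggest poor antibody penetration. Spill into the outer sulcus may be real Kir4.1 in root cells, which needs a rough anatomical mask.

If the stria alone brightens in later scans, ask the postdoc for the clearing medium and dates. After a week or two in dibenzyl ether, pigmented mouse stria can develop nonspecific far-red fluorescence, which subtracting neighbouring background won't remove. Check against storage time and any no-primary scans, and hand trace affected samples.

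Then retrain on six to eight cochleae spanning the range, labelling the failures, and test on others you haven't trained on. Fill small holes afterwards, since Kir4.1 marks intermediate cells rather than the whole stria.

Hand trace about fifteen evenly spaced sections in the largest and smallest cases too. This shows whether the 40% is segmentation error or real, including shrinkage. Where signal is missing or saturated, fall back on that tracing, using an autofluorescence channel if available.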